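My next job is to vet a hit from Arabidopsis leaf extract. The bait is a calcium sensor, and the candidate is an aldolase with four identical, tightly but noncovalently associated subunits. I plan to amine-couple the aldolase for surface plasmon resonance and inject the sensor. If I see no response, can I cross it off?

Flat traces arise when nothing exposed on the chip binds, so buried surfaces go untested. Immobilized commercial glutathione S-transferase binds truncated prostacyclin synthase only after a pH pulse halves its signal. Whether aldolase hides similar binding is an open question, so I'll briefly acid-pulse a sparse surface, adjusting until about a quarter remains, one subunit's worth. Then I'll reinject the sensor, checking stickiness with an unrelated injected protein and a pulsed, unrelated dimer. I'll accept new, specific binding only when a folded monomer prepared without acid also shows it.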